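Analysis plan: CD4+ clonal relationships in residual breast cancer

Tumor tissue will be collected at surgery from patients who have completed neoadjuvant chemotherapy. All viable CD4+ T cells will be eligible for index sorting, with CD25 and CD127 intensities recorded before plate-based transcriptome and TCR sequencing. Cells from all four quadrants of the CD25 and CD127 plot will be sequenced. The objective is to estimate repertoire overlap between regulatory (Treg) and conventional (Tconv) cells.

The CD25+CD127+ quadrant needs its own category because these samples are breast tumors. Its cells can resemble activated Tregs and participate in much of the sharing with them. Assigning it to Tconv, as is usual in blood, could inflate our endpoint, while excluding it would conceal a possible intermediate.

1. Our principal safeguard will be to analyze three populations separately. Tconv will be CD25-negative irrespective of CD127, Tregs will be CD25+CD127-low, and double-positive cells will be provisionally classed as activated and Treg-like.

2. We will examine regulatory genes (FOXP3, IL2RA, CTLA4, TIGIT, ENTPD1), tumor Treg genes (CCR8, LAYN, MAGEH1, IL1R2) and activation genes (TNFRSF4, TNFRSF9, TNFRSF18) in individual cells, because averages cannot resolve mixtures from intermediate states.

3. Since prior evidence is limited, we will verify identity within every tumor against both reference populations. Higher expression of these genes than in Tconv, with lower but detectable IL7R, will support the provisional class. No difference from Tregs is required. High CD40LG, TCF7 and ANXA1 without the regulatory program will support conventional identity.

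4. Treg-gated cells showing little FOXP3 and high CXCL13, PDCD1 and IFNG will be reported as having uncertain identity.

5. Each patient will receive three pairwise Morisita–Horn values, calculated as 2Σab/(Σa² + Σb²), where a and b are a clone's frequencies in the populations compared. We will tabulate clones common to all three populations. We will also sum within-Treg frequencies for clones shared with Tconv and, separately, with double-positive cells. Pooled populations will appear only in sensitivity analyses.

6. Sharing will be judged against measured sort impurity. Clones dominant in one population and rare in another will be flagged, since 1–3% contamination can produce that pattern.

We will make no claims about suppression or FOXP3 demethylation, which are unmeasured, or infer conversion direction from clones or pseudotime. Conclusions will be restricted to breast tumors.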